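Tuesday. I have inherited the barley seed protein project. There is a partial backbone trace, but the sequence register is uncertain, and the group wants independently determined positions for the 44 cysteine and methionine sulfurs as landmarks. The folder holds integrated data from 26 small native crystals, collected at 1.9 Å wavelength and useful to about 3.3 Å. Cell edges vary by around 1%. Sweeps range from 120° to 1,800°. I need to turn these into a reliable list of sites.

My habit would be to run AIMLESS and discard crystals that show no signal. But I am chasing differences of about 1%, which residual scaling errors can swamp at any multiplicity. I could end up blaming good crystals for a poor merge.

So the main job is to put all 26 unmerged sets, consistently indexed and with Friedel mates apart, through phenix.scale_and_merge. It scales locally in reciprocal space and weights the sets to preserve anomalous differences. The default minimum_datafile_fraction of 0.30 would exclude my short sweeps. I will use 0.05, checking that this is below my smallest-to-largest ratio of observation counts. A zero or slightly negative anomalous correlation in one set is no reason to drop it.

Next I will cluster the cells with BLEND, but merge each cluster in Phenix, since BLEND's synthesis mode calls AIMLESS. I will compare clusters with the full merge using phenix.anomalous_signal and SHELXC. Everything stays unless a subset is clearly better or a crystal is truly non-isomorphous.

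As loose guides, I want an overall half-set anomalous correlation of about 0.6 or more, d″/σ around 1.3 or more near 3.4 Å (noise gives 0.8), anomalous multiplicity in the hundreds, and overall I/σ well over 100. Multiplicity and I/σ of around 60 sound generous but may not suffice. Only if the new merge is weak will I request more long, low-dose sweeps from good crystals.

Then the Phenix intensities go to SHELXC. I will start with the cutoff where d″/σ drops to 1.3–1.4, even near the diffraction limit, and allow up to 10,000 SHELXD trials. I want a detached high-scoring group in CCall against CCweak, confirmed by density modification, before assigning any residues.

This route rests on little evidence, and I do not know how XSCALE or radiation damage would change things. I will compare alternative merges side by side.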